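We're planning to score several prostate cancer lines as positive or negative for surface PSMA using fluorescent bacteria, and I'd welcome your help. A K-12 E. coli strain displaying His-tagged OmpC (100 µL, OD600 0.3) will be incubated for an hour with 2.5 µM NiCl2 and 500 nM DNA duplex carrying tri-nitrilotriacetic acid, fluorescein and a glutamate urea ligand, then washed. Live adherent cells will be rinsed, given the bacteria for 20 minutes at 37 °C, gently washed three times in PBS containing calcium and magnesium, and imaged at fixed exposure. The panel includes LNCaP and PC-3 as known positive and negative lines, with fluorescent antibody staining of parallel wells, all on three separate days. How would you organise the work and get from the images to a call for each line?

Let's start with what surface staining normally relies on. An antibody is small, washes away cleanly and reaches an exposed epitope. Our probe is a micron-sized bacterium, but PSMA's binding site is extracellular, glutamate urea binds it tightly, and tri-NTA should hold the duplex on the His tags throughout a 20-minute incubation.

Clean washing is the less certain property. K-12 can carry mannose-binding fimbriae, and either the bacteria or their DNA coat could stick without PSMA. To cause a false positive, that sticking would have to approach the multivalent binding on LNCaP. With a negatively charged coat, brief contact and three washes, that is unlikely, and PC-3 will expose any general stickiness. We can cover differences between lines with ligand-free duplex wells or competition by excess 2-PMPA.

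Antibody staining also assumes that brightness follows receptor number. Here each bacterium carries many dyes and probably needs several contacts to stay attached, so the response need not be linear. That could affect a barely expressing line, but should not confuse clear positives with negatives.

So we can run the plan as designed. Each day we prepare one bacterial batch, confirm that it fluoresces, and apply it to all lines at similar subconfluent density, alongside the specificity controls, unstained wells and antibody wells. We wash gently, since LNCaP lifts easily, set an unsaturated exposure on LNCaP, and choose fields in transmitted light. We then outline intact cells, subtract background, exclude bacteria on bare plastic, and record bacteria or fluorescent area per cell, plus the fraction of cells above a cutoff such as PC-3's 99th percentile.

We accept a day when LNCaP and PC-3 separate clearly. A line is positive if it exceeds both PC-3 and its own specificity control by a preset margin, say threefold, on all three days, and negative if it stays at control levels. We expect agreement with the antibody, and would settle borderline or discordant lines by flow cytometry.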